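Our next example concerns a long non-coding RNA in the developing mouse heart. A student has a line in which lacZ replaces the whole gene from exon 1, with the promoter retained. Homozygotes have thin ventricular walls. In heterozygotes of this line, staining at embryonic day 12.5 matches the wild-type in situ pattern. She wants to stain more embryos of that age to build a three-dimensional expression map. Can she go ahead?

Remember when we worry. An extensive replacement beginning in the first exon can deliver a phenotype and still fail to report, as happens at Hotair, where an exon 2 design is the faithful one. So we ask what is known about the particular allele. Her thin ventricles cannot answer that, but the agreement with in situ hybridization does. This very line follows the RNA at the age she needs. She should stain with her routine controls, read the blue as expression, and build her map. She has no reason to make another mouse.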